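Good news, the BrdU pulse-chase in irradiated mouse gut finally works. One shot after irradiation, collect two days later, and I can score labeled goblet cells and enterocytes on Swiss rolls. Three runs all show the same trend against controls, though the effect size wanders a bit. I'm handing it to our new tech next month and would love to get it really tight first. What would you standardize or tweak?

Three concordant runs is a good place to be, so I'd keep the design and pin down the likeliest sources of drift.

- Fix the interval from irradiation to BrdU, the time of day and the 48 hour chase, since proliferation changes quickly after injury.
- Keep irradiator position and dose rate constant, and match age and sex.
- Give your current BrdU dose by weight from single-use aliquots.
- Standardize the gut segment, fixation time and denaturation step, staining a reference section in every batch.
- Score 30 to 50 well-oriented crypt-villus units per mouse blind, expressing each cell type as a fraction of BrdU-positive cells.

Have the tech score your old slides first, then do one run together. Photographs of borderline cells will help more than written rules.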